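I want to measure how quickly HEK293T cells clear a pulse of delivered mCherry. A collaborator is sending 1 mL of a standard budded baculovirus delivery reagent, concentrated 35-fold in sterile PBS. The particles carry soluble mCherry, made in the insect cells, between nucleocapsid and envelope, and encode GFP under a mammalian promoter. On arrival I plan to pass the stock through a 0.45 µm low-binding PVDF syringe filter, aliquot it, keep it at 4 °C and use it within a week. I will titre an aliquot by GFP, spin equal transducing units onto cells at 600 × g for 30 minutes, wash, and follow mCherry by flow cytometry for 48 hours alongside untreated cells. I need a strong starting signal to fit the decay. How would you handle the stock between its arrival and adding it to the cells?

Your starting signal depends on how much ready-made mCherry reaches the cells, whereas the GFP titre counts particles that deliver a working genome. Those quantities can come apart, so each handling step has to be judged by what it does to the protein cargo.

A week at 4 °C worries me little. Budded baculovirus keeps well in the cold and dark, mCherry is stable, and you avoid freezing the envelopes. The spin at 600 × g is also mild. Free mCherry in the stock should mostly disappear with the wash, but that means any cargo that leaks out beforehand is lost to your experiment.

The filter is harder to dismiss. A single virion should fit through a 0.45 µm pore, and low-binding PVDF limits adsorption. However, a stock concentrated 35-fold may contain clumps, along with insect cell vesicles that also carry mCherry, and the larger ones would be retained. Forcing the particles through a membrane might also damage their loose envelopes, which are all that holds the soluble cargo in. With only 1 mL, even the liquid left in the housing matters.

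Would titring afterwards compensate? It would account for lost infectious particles, but it would miss lost vesicles and any virions that shed cargo yet still transduce. You could therefore add the intended dose, see good GFP the next day, and have a red signal barely above the untreated cells. It would sink into autofluorescence early, leaving too little range to fit a decay. I cannot tell how large that loss would be, but filtration buys you little, since the stock comes in sterile PBS and this pore size does not guarantee sterility anyway.

I would leave out the filter. Resuspend gently without vortexing, aliquot aseptically, store at 4 °C in the dark, and use it early in the week. Before the full time course, spin your intended dose onto one well and check by flow cytometry that mCherry starts well above background after washing.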